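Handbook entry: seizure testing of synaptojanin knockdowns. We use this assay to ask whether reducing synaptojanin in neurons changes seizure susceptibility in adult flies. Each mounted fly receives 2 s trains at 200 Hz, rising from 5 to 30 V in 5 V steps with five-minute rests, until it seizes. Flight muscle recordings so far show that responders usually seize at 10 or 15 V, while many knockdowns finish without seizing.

1. Randomize each genotype between the existing ladder and one using only 20, 25 and 30 V. Weak trains can apparently suppress later seizures despite the rests, and unequally across genotypes.
2. Confirm giant fiber responses, because failed preparations also stay quiet.
3. Compare the fractions seizing under both schedules. Resistance under both supports lower susceptibility, while resistance only after low starts suggests stimulation history.
4. Do not score non-responders as "above 30 V" unless their genotype's schedules agree. Evidence for this protection is limited, so check every line and its control.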